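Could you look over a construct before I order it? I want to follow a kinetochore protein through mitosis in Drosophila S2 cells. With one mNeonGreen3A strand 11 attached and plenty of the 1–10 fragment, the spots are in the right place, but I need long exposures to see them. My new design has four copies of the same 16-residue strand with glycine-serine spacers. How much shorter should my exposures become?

They will probably change very little. Four native copies barely outshine one, likely because the repeats stick together, though that mechanism is only predicted. Before ordering, delete the last aspartate and both terminal methionines from each copy, keeping your spacers. Make versions with one or two aspartates added to each shortened strand, with and without tyrosine at position 12. Compare these as four-copy fusions against your original design, since single tags can conceal the problem. Keep the large fragment in excess and choose by median green signal relative to a reference on the same transcript. Do this in S2 cells, where the benefit needs confirming.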